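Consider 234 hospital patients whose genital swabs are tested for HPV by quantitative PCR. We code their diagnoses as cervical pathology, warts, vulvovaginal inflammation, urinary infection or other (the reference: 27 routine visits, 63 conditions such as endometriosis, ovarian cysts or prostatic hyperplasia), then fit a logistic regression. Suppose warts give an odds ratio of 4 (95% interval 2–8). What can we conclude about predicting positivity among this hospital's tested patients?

Your reference group deserves a look, since it mixes routine visits with unrelated illnesses and includes both sexes. However, endometriosis, ovarian cysts and prostatic hyperplasia are not caused by HPV, and these patients really are part of the population you test. Their age and sex may shift the baseline, but its odds would have to be depressed fourfold to explain the whole estimate. Even then, warts would still distinguish the groups as they present at your hospital.

On the handling side, lubricant or blood can inhibit PCR, and swabs from keratinised skin can yield few cells. To create this association, such failures would have to be common and concentrated in the reference group, which nothing here suggests. The simpler explanation is that HPV causes genital warts and the swabs pick it up.

You can conclude that warts predict positivity for the HPV types your assay covers among this hospital's tested patients, with about four times the odds of the “other” group, plausibly two to eight times. That does not mean four times the probability: if reference positivity were 30%, for example, it would imply about 63% with warts. Report the observed percentages and the reference group's composition alongside the odds ratio.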